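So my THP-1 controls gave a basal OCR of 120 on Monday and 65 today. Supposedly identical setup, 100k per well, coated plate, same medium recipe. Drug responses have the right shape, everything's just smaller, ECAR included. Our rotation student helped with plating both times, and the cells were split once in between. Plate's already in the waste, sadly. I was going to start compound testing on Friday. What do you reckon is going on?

My bet is that you had about half as many cells under the sensors today. OCR and ECAR shrinking together, with drug responses preserved, usually means cell number. A near twofold gap suggests a counting or dilution slip, so go through both days' raw counts, trypan blue factors and resuspension volumes together.

Next comes cell loss, since THP-1s lift easily during medium changes, even on coated plates. Look at the individual wells in your saved files: uniformly low values favour counting, while wide scatter favours detachment or cells settling in the tube. Less likely, the culture was overgrown or recovering from the split, so check its density and viability records.

Before Friday, run 50k, 100k and 150k per well from a log-phase culture, with you and the student each counting and plating independently. Seed directly in assay medium, remixing often, spin at 200 × g for one minute without the brake, and top up gently. Photograph the wells before and after the run.

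If 100k gives you both similar rates and the signal scales with number, go ahead, with vehicle controls on every plate and a nuclear count for normalisation. If verified counts still read low, Monday may have been overseeded. If growth or viability is also poor, test for mycoplasma and thaw a fresh vial first.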